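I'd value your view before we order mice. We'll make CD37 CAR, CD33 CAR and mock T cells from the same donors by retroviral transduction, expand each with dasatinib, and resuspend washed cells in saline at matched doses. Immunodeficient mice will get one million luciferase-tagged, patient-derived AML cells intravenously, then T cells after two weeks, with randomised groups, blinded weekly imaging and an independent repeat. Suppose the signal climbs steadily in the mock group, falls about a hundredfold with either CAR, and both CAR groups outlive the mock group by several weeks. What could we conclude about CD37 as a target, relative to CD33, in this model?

Let's write down what differs between the arms besides the target. Donors, dose and tumour are matched, and everyone gets dasatinib, but does its effect really cancel? It inhibits LCK, so it could benefit a CAR prone to tonic signalling or fratricide more than the other products. To mislead us, though, it would have to leave the mock or CD33 cells impaired for weeks. Its inhibition reverses within roughly hours to a day of washout, and we're injecting washed cells. A hundredfold fall also shows that the CD33 cells work, so we can set lasting suppression aside.

Next, donor T cells could attack the leukaemia through their native receptors. Our mock cells share that repertoire, yet the tumour grows steadily. Alloreactivity is therefore a poor explanation for such a large regression, and longer survival tells us that we've reduced disease as well as light output.

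Finally, we're comparing two constructs, each with its own binder, at one dose. If that dose is generous, both could approach their maximum effect and hide a moderate difference in potency. We would need a titration to rank them, but that doesn't undermine the observation that both work.

So we could conclude that CD37 is an effective CAR target on this patient-derived AML in vivo, giving tumour control and a survival benefit comparable to CD33 targeting at the tested dose. Relative safety and coverage of other patients' leukaemias remain separate questions. We can order the mice with the design as it stands.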